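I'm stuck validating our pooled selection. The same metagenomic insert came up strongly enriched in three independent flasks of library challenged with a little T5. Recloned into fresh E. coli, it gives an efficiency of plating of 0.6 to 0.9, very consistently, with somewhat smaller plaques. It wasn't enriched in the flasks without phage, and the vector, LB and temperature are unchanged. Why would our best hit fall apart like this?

It probably hasn't fallen apart. You selected in liquid, and plating can understate that protection however well the repeats agree. Efficiency of plating measures whether a plaque forms, and your smaller plaques suggest that T5 is adsorbing more slowly, replicating more slowly or yielding fewer progeny. A modest advantage can compound into strong enrichment over several rounds of infection.

For validation, infect the fresh clone and empty vector in triplicate at an MOI of 0.001. Sample after at least hundredfold amplification in the control, but before it plateaus, and titer the supernatants on a defense-free strain. Reproducibly lower yield from a normally growing clone supports protection. Also mix the fresh clone 1:100 with empty vector cells, repeat the original selection with and without T5, and measure the ratio by qPCR. Run growth curves at MOIs from 0.001 to 5 alongside.

Slower adsorption is my first bet for the mechanism, because in a mixed flask the cells carrying the insert must themselves survive better, whereas a smaller burst alone also helps their competitors. Next would be a defense that lets some infected cells recover. Compare free phage over the first 15 minutes against empty vector, and count surviving colonies after a brief infection. If adsorption is slower, look at expression or masking of FhuA, the T5 receptor.

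If it enriches again or lowers phage yield, disrupt each reading frame to find the gene. If it doesn't enrich, check the original survivors for a fhuA mutation, since one resistant clone in the shared library could have seeded all three flasks.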